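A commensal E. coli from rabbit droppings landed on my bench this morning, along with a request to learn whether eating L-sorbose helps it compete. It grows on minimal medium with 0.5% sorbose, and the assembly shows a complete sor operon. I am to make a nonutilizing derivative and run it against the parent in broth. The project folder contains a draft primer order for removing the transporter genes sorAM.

Before ordering, I should ask what else could do each job. Another phosphotransferase system might import sorbose, leaving a sorAM mutant fed and my competition falsely even. SorD has a counterpart in sorbitol metabolism. The reductase SorE looks hardest to replace, so I will check the assembly for substitutes and redesign the primers to delete sorE in frame.

Support for this choice is limited, so I need my own test: washed cells on sorbose alone for 72 hours, beside parent and no-carbon controls. I also want normal glucose growth and rescue by complementation.

Could I now overestimate the advantage? Yes, since sorbose will still enter and its phosphate may build up. I will calculate the mutant's area under the growth curve in sorbose broth divided by that in plain broth. If it is below one beyond replicate scatter, I will look for a dose that feeds the parent without hurting the mutant.

Then I can compete them with and without sorbose, dividing the final mutant-to-parent ratio by the initial one. Plain broth should give about one. If inhibition remains, I will report lost nutrition and sensitivity together.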